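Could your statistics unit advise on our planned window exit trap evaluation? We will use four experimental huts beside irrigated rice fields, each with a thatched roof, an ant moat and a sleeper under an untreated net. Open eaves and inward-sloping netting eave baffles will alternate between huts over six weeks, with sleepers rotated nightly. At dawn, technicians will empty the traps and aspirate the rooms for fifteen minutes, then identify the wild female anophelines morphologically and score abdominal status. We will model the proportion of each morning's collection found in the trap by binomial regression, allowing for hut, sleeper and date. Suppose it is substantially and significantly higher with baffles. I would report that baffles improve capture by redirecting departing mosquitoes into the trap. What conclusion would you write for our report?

Your outcome is the trap count divided by the trap and room counts together, so I start with who never enters that calculation. Mosquitoes that leave through the eaves go uncounted, as do those deterred from entering. The proportion can rise because more reach the trap or because fewer are found in the room.

Differences among huts, sleepers and nights seem adequately handled by rotation and your model, and the moats limit losses to ants. Aspiration will miss some mosquitoes in thatch, inflating the trap's share, but equal searching should affect both arms similarly unless the baffles change where they rest. Netting at the eaves could provide such a hiding place, although I would not assume a large effect.

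Your mechanism is physically plausible, since mosquitoes denied an eave exit may try the window. If they simply stayed in the room and were collected, the proportion would fall, so a rise would count somewhat in your favour. But could I get that rise with no redirection? Suppose, purely for illustration, that open huts yield twenty trapped and eighty resting females, while baffled huts yield twenty and thirty because fewer indoor-resting mosquitoes enter. The share doubles from 20% to 40% without one extra capture. Such selective entry is possible in a mixed wild population, although studies differ on whether baffles raise the share without raising the trap catch. Abdominal status helps check the mixture, but morphology cannot separate sibling species with different resting habits.

I would make two changes: analyse the nightly trap and room counts separately with the same adjustments, and narrow the claim. I would write, “Baffles increased the proportion of recovered female anophelines found in exit traps. This is consistent with redirection, but entry and eave escape were not measured, so altered entry or indoor recovery may contribute.” Add that capture improved only if the trap counts themselves rose. Redirection may well be happening, but I am confident that the proportion alone risks overstating the evidence for it.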